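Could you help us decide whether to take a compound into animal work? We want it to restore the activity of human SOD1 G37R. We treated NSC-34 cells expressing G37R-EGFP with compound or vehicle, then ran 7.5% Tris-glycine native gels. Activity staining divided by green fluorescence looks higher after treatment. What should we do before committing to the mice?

Repeat the comparison with G37R-tdTomato first. On your gels, EGFP fusions run too near endogenous mouse SOD1 for reliable densitometry, so the apparent rescue could reflect host activity, which adds clearing without fluorescence.

Split one transfected pool between compound and vehicle. Support for tdTomato is only qualitative, so verify that untransfected and inactive G85R-tdTomato controls leave the fusion positions uncleared under both treatments. Then divide background-subtracted fusion clearing by its fluorescence, excluding mouse SOD1, and normalize to same-gel wild type. Advance only if the improvement persists. Keep EGFP for imaging and denaturing blots.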